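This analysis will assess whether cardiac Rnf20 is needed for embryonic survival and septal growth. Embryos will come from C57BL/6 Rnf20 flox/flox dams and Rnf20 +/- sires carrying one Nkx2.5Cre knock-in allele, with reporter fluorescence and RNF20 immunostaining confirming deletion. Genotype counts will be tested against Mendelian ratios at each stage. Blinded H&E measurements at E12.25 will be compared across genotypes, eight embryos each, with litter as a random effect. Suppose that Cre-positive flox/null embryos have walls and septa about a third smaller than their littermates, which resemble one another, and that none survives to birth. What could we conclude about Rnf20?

Let's draw the cross first. We expect four equally frequent classes: flox/+ and flox/null, each with or without Cre. Then we can ask what each ingredient does besides its intended job.

The Cre knock-in also removes one copy of Nkx2.5, which can affect septation, and Cre itself can stress cells. To explain our result, these effects would have to shrink the walls by a third and kill every carrier. But our Cre-positive flox/+ littermates carry the same allele, and they resemble the Cre-negative embryos. Nkx2.5 heterozygotes are also normally viable. Reduced Nkx2.5 could sharpen the response to losing Rnf20, but it cannot account for the phenotype alone. Likewise, Cre-negative flox/null embryos show that the null and floxed alleles together are tolerated.

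Next, fixation and paraffin processing shrink tissue, and an oblique section changes apparent thickness. All genotypes get that handling, though, so it is very unlikely to take a third off just one class. Dying embryos could have small hearts for secondary reasons, so we should measure those that were alive and properly staged at collection. The counts at each stage will tell us how close E12.25 is to the onset of loss.

Finally, this Cre also acts in some pharyngeal tissues and in more than one cardiac cell type. That limits how precisely we can name the responsible cells, but with deletion confirmed in a visibly underdeveloped heart, a cardiac requirement is much the likeliest explanation.

We can therefore conclude that Rnf20 is required in the Nkx2.5 lineage for normal ventricular wall and septal growth by E12.25 and for survival to birth. One working copy is enough for the measured growth, and the littermates rule out the Cre allele alone as the cause. We haven't yet established whether the deficit reflects reduced proliferation, cell death or altered differentiation.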